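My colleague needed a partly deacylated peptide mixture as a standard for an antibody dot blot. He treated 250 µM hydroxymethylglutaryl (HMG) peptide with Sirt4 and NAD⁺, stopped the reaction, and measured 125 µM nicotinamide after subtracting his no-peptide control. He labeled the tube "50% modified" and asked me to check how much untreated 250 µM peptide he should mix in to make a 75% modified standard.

Nicotinamide appears whenever Sirt4 cleaves NAD⁺, a step that precedes acyl removal. With acetyl peptide, nearly every cleavage ends in deacylation. HMG peptide, although a good substrate, also provokes NAD⁺ hydrolysis that leaves the modification intact, so only around 40% of cleavages yield product. His control contained no peptide to provoke that hydrolysis and could not subtract it.

The label is therefore probably wrong. Remaining substrate equals starting peptide minus f × nicotinamide, where f is the coupling fraction. Taking f ≈ 0.4 gives 250 − 50 = 200 µM, or about 80% modified. Adding untreated peptide would move him further from 75%, so he probably needs more deacylation instead.

A standard needs an accurate composition, and 0.4 is too thinly supported to supply one. I advised him to mix samples of untreated and treated peptide with equal volumes of 0.5% trifluoroacetic acid, then quantify both forms by reverse-phase HPLC against standards. Once he has confirmed that the HMG peptide lost equals the product gained, he can relabel the tube and calculate his mixture from those concentrations.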